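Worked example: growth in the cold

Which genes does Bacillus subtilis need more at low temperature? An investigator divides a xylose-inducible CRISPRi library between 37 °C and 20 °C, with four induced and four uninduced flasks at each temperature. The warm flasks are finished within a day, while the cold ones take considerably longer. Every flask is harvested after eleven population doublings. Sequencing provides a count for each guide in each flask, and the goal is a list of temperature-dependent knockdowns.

Most analysts would begin by giving the raw counts to DESeq2 and testing the interaction between temperature and induction. Here that is the right choice.

Extra care is needed when screens span different numbers of generations. Log2 fold changes may not grow in proportion to generations, so dividing by them can invent condition-specific effects, and strain doublings may need aligning by cyclic LOESS. These flasks all completed eleven doublings. The cold ones took more hours, but there is no generation gap to correct, and alignment could erase a real, widespread effect of cold.

Remove poorly covered guides and fit ~ temperature * induced, coding induction as zero or one. Test the interaction against an effect threshold, such as lfcThreshold=1 with adjusted P below 0.05. With 37 °C as the reference, a negative interaction indicates greater depletion in the cold. Favor genes supported by several guides, and set aside guides at the count floor at both temperatures. Finally, confirm the leading candidates by measuring the growth rates of individual knockdown strains.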